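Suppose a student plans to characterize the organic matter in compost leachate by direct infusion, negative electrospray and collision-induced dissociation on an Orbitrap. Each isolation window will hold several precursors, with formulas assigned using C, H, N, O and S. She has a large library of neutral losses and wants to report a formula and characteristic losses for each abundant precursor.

**1. Which losses should she search?**

She should match every precursor-minus-product difference against negative-mode losses that include P, Cl and F, after recalibrating on CO₂ and H₂O losses. In terrestrial dissolved organic matter, some precursors, particularly CHOS, match such losses. Filtering by formula first would erase them. Whether compost leachate behaves likewise is something her search must check.

**2. Does an HF match to a CHOS precursor demonstrate fluorine?**

No. It gives her a reason to examine the formula.

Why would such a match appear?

The cause is unsettled, and the evidence is limited. A fluorinated ion might lie unresolved under the peak, or the peak might be one wrongly assigned ion. Comparing many ions with thousands of losses also allows coincidences, although matching as a whole is not random.

**3. What should she report?**

She should keep formulas whose matches agree, without calling the peaks pure, and describe the check as inconclusive where matches are few. Formulas that are repeatedly contradicted go down as uncertain, and any extra element waits for independent confirmation.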